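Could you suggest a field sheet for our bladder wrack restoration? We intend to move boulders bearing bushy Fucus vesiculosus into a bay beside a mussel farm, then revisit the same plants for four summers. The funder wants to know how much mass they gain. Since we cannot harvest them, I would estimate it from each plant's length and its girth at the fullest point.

Put length and girth 2–3 cm above the holdfast on every sheet, beginning at transplanting. Field experience with the related Ascophyllum suggests that mussels exaggerate the fullest girth and that freeing heavily fouled shoots can snap them. Beside a farm, you could mistake settlement for restoration success. The base needs little handling, although it may predict mass less tightly and its benefit in Fucus is unproven. Calibrate log mass against log(length × basal girth) on spare plants, cleaned before weighing, and add the fullest girth only while fronds separate unharmed.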